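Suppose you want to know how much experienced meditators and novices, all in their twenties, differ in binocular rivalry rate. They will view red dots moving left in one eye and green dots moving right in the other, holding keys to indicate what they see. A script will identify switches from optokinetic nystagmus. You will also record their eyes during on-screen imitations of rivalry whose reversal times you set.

**1. If the script's counts correlated near 0.9 with the key counts, could you go straight to comparing means?**

No. At least one detector of this kind correlates that well while overcounting slow switchers and undercounting fast ones, which narrows the differences between people. Correlation is blind to such a change of scale, and checking switch timing doesn't expose it either. The amount of bias is not established, so you must measure yours.

**2. What should you do first?**

Collect rivalry and replay data that span slow and fast rates among both meditators and novices. Score a reference switch only between different exclusive percepts, at the midpoint of any mixture. Red, then mixed, then red again is no switch.

The central step is to graph script rates against each reference, by group, with the identity line. Compression places the slowest rates above the line and the fastest below.

Then match single events, taking chance matches into account. The 1.5 seconds preceding a key press is workable, though your own lags should set the window. See whether misses bunch among rapid switches before attributing them to smoothing. Finally, compare the groups on hits, false detections, blinks and tracking loss.

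**3. If meditators appear slower, what may you conclude?**

That depends on the graphs. Points along identity show no sign of this bias, so the difference can be reported normally. A flattened line common to both groups, in slope and offset and against each reference, makes the difference a probable underestimate. Flattening against the keys alone might just be noisy reporting.

If the script misses more switches in meditators, or errors otherwise differ or are unknown, the gap could be too large, too small or unreal. Don't trust a fitted correction to rescue it. Give the raw rates in every case, and in this last case obtain independent confirmation before concluding that meditators switch more slowly.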